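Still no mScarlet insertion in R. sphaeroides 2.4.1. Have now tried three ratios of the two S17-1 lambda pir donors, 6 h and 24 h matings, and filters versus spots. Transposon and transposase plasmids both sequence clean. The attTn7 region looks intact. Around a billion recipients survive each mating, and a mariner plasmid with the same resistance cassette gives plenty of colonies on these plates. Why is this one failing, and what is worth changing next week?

My best bet is that too little Tn7 transposase is being delivered or expressed. Tn7 does work in 2.4.1, but a mating with just the two donors can give no colonies even with sound plasmids. Your mariner result shows that transfer and selection are broadly fine. However, mariner brings its transposase on the same plasmid, whereas here each recipient needs two plasmids and must express all of TnsABCD before they are lost. I'd stop varying ratios and times and make two changes.

First, add a fourth strain carrying an RP4 conjugal helper such as pEVS104, in a host you can counterselect. It looks redundant with S17-1, but can improve recovery even when the donors carry RP4, for reasons that are unclear. Second, start introducing a pBBR1 plasmid constitutively expressing tnsABCD into 2.4.1, using a different marker from your transposon's. Grow that recipient under plasmid selection, then mate in the transposon. Having transposase already present substantially improves recovery. Cure integrants by growing for a day without selection and patching about twenty colonies for loss of the plasmid marker.

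The next suspect is the cargo. Strong constitutive mScarlet expression could make integrants sick, in which case a weaker or inducible promoter is the fix. Less likely, the marker is too weakly expressed at attTn7, since mariner can land beside active promoters that boost resistance. That would call for gentler selection.

Next week, run four matings, testing both your mScarlet transposon and a marker-only version with and without the conjugal helper. Add mariner as the positive control and a no-transposase negative. Adjust washed, exponential-phase cells to OD600 3 and start with 1 mL recipient, 200 µL transposase donor, 400 µL transposon donor and 400 µL helper. Mate overnight at 30°C, recover for three to four hours without antibiotic, and plate everything, split between your usual concentration and half of it. Give the plates a week.

Rescue by the helper points to delivery, colonies only with the empty transposon point to the cargo, and colonies only at the lower dose point to marker expression, provided the negative stays clear. If the helper won't arrive in time, the other two comparisons are still worth running, though both may be blank. Screen by PCR across the glmS junction, because single-copy mScarlet can be dim and the native pigments make colony colour useless.

If everything but mariner fails, move to the pre-expressing recipient, or try a single-plasmid Tn7 system to remove the need for co-delivery. If you simply need red cells, put mScarlet into your mariner vector and keep a few mapped, normally growing clones, or use pK18mobsacB allelic exchange for a defined site.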